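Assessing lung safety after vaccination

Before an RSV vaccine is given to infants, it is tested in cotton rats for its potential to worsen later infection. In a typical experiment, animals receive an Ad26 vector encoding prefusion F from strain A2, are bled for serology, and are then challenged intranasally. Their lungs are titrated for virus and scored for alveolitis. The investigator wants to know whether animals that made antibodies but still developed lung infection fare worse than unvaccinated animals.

Matched challenge supplies few such animals, because nearly every rat that seroconverts is protected. Tenfold more A2 barely changes this and tends to raise background alveolitis. Instead, pair a mismatched strain with marginal vaccination. Give 2×10⁵ to 6×10⁵ viral particles, favoring the lower end, challenge seven weeks later with the standard 10⁵ pfu of RSV B Wash 18537, and collect lungs after five days. Both changes are necessary, since cross-protection nearly abolishes breakthrough from 10⁶ particles upward. This window rests on one vaccine and one B strain, so pilot each lot.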